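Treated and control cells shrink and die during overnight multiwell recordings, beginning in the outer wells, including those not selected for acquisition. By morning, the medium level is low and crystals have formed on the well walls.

Your medium is evaporating, and the rising salt concentration is shrinking and killing the cells. The crystals are dried medium, and outer wells go first because they're most exposed. Death in unrecorded wells and controls means neither light nor treatment is the main cause.

Start with the humidifier. Fill its bottle and any chamber reservoir with warm sterile water, check that the gas actually passes through it, and look for loose tubing or a poorly seated lid. Keep the gas flow at the manufacturer's recommended rate, since excess flow dries the chamber. Also measure the temperature in a dummy well in case it's running hot.

Next time, use only the inner wells, and fill the outer ones and any spaces between them with sterile water or PBS. Use generous volumes, about 200 µl for 96 wells or 1 ml for 24, and equilibrate the chamber for an hour. If you can't humidify well, use a gas-permeable film designed to retain moisture, or overlay with culture-grade mineral oil, provided your treatment isn't lipophilic.

Before risking more cells, run a medium-only plate overnight and compare edge and centre volumes, aiming for less than 5% loss. I'd repeat the affected experiments, because even the surviving inner wells were probably under osmotic stress.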